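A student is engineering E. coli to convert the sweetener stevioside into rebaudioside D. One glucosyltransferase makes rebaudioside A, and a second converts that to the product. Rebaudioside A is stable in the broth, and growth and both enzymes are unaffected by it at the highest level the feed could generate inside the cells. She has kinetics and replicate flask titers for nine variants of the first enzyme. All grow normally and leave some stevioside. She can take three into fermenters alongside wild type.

**1. Rebaudioside A is stable and leaves cells and enzymes unharmed. Why does that matter?**

It means that making the intermediate too quickly does no damage. Speed becomes a liability when an enzyme releases something reactive, such as an aldehyde, faster than the next step clears it. A sluggish variant with ordinary flask titers can then come out ahead at fermenter flux, and it deserves a run. That mechanism is missing here.

**2. How should she interpret the remaining stevioside?**

She can take the usual reading, that conversion is too slow and a better first enzyme is worth trying. She has no reason to blame injury from the intermediate or to save a vessel for a slow variant.

**3. Which variants should she run?**

She should calculate v = kcat × S/(Km + S) at plausible stevioside concentrations, compare kcat/Km as well, and take the three fastest that also give good flask titers. She should then track substrate, intermediate, product and biomass against wild type, and replicate the best run before adopting that variant.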